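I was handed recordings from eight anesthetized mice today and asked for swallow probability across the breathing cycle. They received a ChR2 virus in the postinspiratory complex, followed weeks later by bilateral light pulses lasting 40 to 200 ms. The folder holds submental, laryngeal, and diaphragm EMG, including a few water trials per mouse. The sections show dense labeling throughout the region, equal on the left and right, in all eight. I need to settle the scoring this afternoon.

A swallow is a sequence that runs to completion once triggered, with the submental peak coming before the laryngeal peak. Activity on both channels is a good marker as long as the stimulus engages that whole sequence.

When might it fail to? With sparse, uneven ChR2 expression, light can activate both muscle groups with the laryngeal peak first, in bursts that stay inside the pulse and lengthen with it. The evidence is limited, but in such animals I would need a separate category to avoid inflating the swallow count.

My sections show dense, balanced labeling in every mouse, and both sides were lit. That cause is absent, so I will use ordinary scoring.

1. I will look at each animal's water trials to learn its normal swallow.
2. I will mark a swallow when light evokes that familiar sequence. I won't demand equal size, since a real light-evoked swallow can be about a third shorter, with roughly half the submental amplitude.
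3. I will mark mainly laryngeal activity that follows the pulse as laryngeal activation, and trials without evoked bursts as no response. Unreadable traces will get a flag.
4. I will calculate phase from the diaphragm trace as the time from inspiratory onset to light onset, divided by the length of the preceding cycle.
5. Within each mouse, I will divide swallows by scorable pulses for each phase bin and pulse length.
6. I will average across mice and show the individual curves alongside the mean.

I expect the most swallows during inspiration and early postinspiration, so a dip late in expiration would not make me doubt the injections. The three usual categories will do, and I can start on the water files now.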